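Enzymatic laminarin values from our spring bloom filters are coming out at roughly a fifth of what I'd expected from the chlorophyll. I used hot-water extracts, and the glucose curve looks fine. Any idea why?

I'd look at the calibration first. A good glucose curve validates the detection step, but endo-laminarinases leave oligosaccharides, which give a much lower reducing-sugar signal per unit mass and are missed by glucose-specific assays. That could explain much of a fivefold gap. Digest a laminarin standard series alongside the samples and calibrate against that. For conversion to glucose, you also need exo-glucanase activity and an enzyme that removes the β-1,6 branches.

The expectation could also be too high. Chlorophyll predicts laminarin poorly, because stores fall overnight and often stay low until nutrients run short. Morning samples from an early bloom could really be this low. Compare with particulate organic carbon if you can, and check whether diatoms dominated.

Next comes incomplete extraction or digestion. Re-extract a used filter with bead beating and 20 to 30 minutes at 60 °C, and add that step if it releases much more. Spike an extract with laminarin too. Poor recovery suggests inhibition, so dilute it or add more enzyme.

Finally, hard filtration or slow freezing can lose laminarin, so keep the vacuum below about 200 mbar and freeze immediately.

As a cross-check, acid-hydrolyse some extract and measure glucose. A much higher value points to digestion or calibration, although starch also contributes. A similar value points to extraction, handling or cells that simply held little.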